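Fura-2 imaging is meant to report cellular calcium regardless of dye amount, by dividing signals from two excitation wavelengths. The signals can fade at different rates, however, so the ratio drifts in a resting cell. The drift must be fitted before stimulation and corrected.

Immunologists may divide the signal from one displayed protein fragment by the total of the surface molecule carrying it. Destroying the source protein can raise that total too, probably because fragments are in short supply, and the division then understates the increase.

In each case, the ratio behaves in a way that its user didn't allow for.

**Worked case.**

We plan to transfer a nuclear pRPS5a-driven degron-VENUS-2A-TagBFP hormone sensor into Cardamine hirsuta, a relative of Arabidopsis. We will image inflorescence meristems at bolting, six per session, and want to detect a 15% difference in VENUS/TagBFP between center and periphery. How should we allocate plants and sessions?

The calculation assumes that two signals stay proportional wherever nothing is happening. If they don't, replication merely measures the bias more precisely. Position here replaces Fura-2's time, and TagBFP replaces the carrier total. Unlike the calcium recording, a meristem offers no period before the stimulus, so its baseline must come from other plants.

In Arabidopsis, this design gives a lower central ratio even without a degron, which inflates apparent stem-cell signaling. The cause is unknown, and in Cardamine the dip is only a suspicion. Transform a matched degron-free construct at the same time, and image three plants of each line per session. Use a pilot to map the control and estimate variation in both lines. Then choose plant numbers to detect a 15% difference between the two lines' center/periphery ratios.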